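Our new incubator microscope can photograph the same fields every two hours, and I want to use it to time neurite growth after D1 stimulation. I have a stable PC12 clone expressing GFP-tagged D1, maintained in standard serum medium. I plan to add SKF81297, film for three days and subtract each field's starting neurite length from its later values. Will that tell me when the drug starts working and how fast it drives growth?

A quick before-and-after result would credit the drug with growth that was going to happen anyway. PC12 cells release dopamine, and stable D1 lines extend neurites unprompted, apparently in response to it. Subtracting the first frame leaves that continuing growth in your curve. Vehicle wells would reveal it, but you also need to suppress it to see the drug clearly.

1. Expand fresh cells with 10 µM haloperidol to block D1, and seed the imaging plate in the same medium.
2. On the following day, wash thoroughly so that residual blocker does not blunt the response.
3. Switch to 10 µM reserpine, which depletes dopamine stores, and maintain it for the entire film. Without it, spontaneous growth resumes.
4. Add vehicle or 10 µM SKF81297 to parallel wells.
5. At every time point, subtract length per cell in reserpine plus vehicle from that in reserpine plus agonist.

Expect a response within 48 hours. The conditions come from a single line, so pilot the washes and any reserpine pretreatment, looking for healthy cells and a nearly flat vehicle trace before trusting onset times.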